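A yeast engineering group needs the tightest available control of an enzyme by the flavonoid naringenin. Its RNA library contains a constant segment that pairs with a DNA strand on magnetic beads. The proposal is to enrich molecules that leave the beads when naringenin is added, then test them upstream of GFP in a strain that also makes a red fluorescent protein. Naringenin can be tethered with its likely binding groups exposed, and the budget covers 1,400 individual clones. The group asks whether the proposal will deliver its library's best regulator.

**Question 1. Which useful molecules could the proposal lose?**

It could lose aptamers whose constant segment is paired within their own structure. Capture-SELEX rewards a ligand-induced change in shape, but an RNA must attach before it can be released. Poor attachers are depleted in every round, however well they would control the enzyme.

**Question 2. How should the selection change?**

Half the library should undergo a separate column selection. For about ten rounds, preclear it on uncoupled resin, bind it to naringenin resin, wash with twelve column volumes and elute with around 500 µM naringenin. Extend the washes after enrichment begins, and add counter-selection if background retention grows. Store each round, because eluting with less ligand can deplete good switches.

The other half gets roughly seven capture rounds, each eluted for five minutes at around 100 µM. End these once release has plainly increased twice running.

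Guided by enrichment, clone approximately capture pools five and seven and column pools six, eight and ten into the GFP 5′ UTR. Sort for expression without ligand, then assay about 100 clones apiece. Regulation is the green-to-red ratio without naringenin divided by the same ratio with it.

**Question 3. Suppose the capture hits keep recurring and the column clones show nothing. Where should the remaining 900 assays go?**

They belong in the late column pools. A sample of 100 easily misses a rare switch. A 95% chance of meeting one at frequency f takes about 3/f clones, so 900 assays reach frequencies of roughly a third of a percent.

Pursue outliers even when their read counts are tiny. Retransform them, titrate naringenin, test related flavonoids, and vary the length and strength of their closing stems. How often columns win is not established, so test column hits for pairing with the bead strand. Weak pairing indicates a switch that capture would probably have missed.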